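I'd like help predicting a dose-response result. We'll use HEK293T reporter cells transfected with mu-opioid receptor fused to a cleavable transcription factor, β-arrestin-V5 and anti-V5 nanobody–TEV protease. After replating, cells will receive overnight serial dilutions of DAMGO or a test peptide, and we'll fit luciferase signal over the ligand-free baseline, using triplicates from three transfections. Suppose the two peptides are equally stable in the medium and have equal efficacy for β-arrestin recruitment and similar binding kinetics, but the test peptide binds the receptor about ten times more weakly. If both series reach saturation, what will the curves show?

Let's trace the light back to the ligand. An occupied receptor recruits arrestin, the nanobody brings TEV along, cleavage releases the transcription factor, and luciferase accumulates overnight. We are measuring accumulated cleavage events. Without ligand-driven recruitment, we would see only the baseline from chance encounters and constitutive activity, with no dose dependence.

Could the indirect protease attachment distort the comparison? The tag and nanobody might hinder recruitment or leave some arrestin without a protease, changing the signal size and absolute EC50. But both peptides use the same machinery. To change their relative potency, it would have to treat one occupied receptor differently from the other. With equal recruitment efficacy and similar kinetics, we have little reason to expect that.

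Could amplification hide the affinity difference? Cleavage is irreversible and the reporter can reach its ceiling before the receptors are full, so EC50 need not equal the binding constant. Still, equal occupancy gives equal signal here, and the weaker peptide needs ten times the concentration to reach any given occupancy. The horizontal separation therefore survives.

We might also worry that overexpressed receptors deplete the tighter ligand and narrow the gap. Roughly a million receptors on each of 20,000 cells in 100 µL amounts to about 0.3 nM. That is well below the tens to hundreds of nanomolar at which we would roughly expect DAMGO to recruit arrestin, so depletion should be minor.

We should see two approximately parallel sigmoid curves rising from the same baseline to the same plateau. The test peptide's curve will lie about one log unit to the right, with an EC50 about ten times that of DAMGO. That ratio should reflect their relative affinity, although the absolute values are specific to this assay.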